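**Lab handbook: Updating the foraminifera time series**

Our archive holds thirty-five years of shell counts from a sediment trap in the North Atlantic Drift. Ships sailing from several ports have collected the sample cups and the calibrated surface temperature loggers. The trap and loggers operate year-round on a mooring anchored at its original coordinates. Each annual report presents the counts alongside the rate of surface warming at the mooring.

1. Use the logger record directly, because the measurements come from one place whichever way the ships travel. Comparing sampled and regional trends is needed when sampling routes move, since shifting into colder water can erase the entire warming signal. A mooring has no such drift.
2. Average the readings by month, so that changes in logging frequency do not affect the weighting.
3. Regress these averages on calendar month and year, so that seasonality is separated from the trend.
4. Quote the year coefficient and its uncertainty as warming at the mooring, since that is where it was measured.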